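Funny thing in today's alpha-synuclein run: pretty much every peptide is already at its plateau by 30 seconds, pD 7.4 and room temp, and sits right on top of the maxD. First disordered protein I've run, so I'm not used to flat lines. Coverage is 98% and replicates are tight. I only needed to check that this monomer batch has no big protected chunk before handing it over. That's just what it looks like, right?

Yes, that's just what monomeric alpha-synuclein looks like. At pD 7.4 and room temperature, unprotected amides exchange within seconds or faster, so a disordered chain has finished before your first time point. A stably folded or aggregated region would show up as a run of neighboring peptides sitting well below the maxD at 30 seconds. With 98% coverage and tight replicates, there's little room for one to hide, so go ahead and hand the batch over.

For the handover note, you could write: "No stably protected region was detected by HDX-MS, with uptake matching the maximally deuterated control by 30 seconds (pD 7.4, room temperature, 98% coverage)." That wording fits what you measured, since fleeting structure or a trace of oligomer wouldn't show under these conditions. A single plot of percent uptake along the sequence at 30 seconds will make the point better than pages of flat curves.

You don't need shorter time points or a lower pD unless someone later wants to study transient structure. Just send it as single-use aliquots stored at minus 80 °C, because repeated freezing and thawing can encourage aggregation.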